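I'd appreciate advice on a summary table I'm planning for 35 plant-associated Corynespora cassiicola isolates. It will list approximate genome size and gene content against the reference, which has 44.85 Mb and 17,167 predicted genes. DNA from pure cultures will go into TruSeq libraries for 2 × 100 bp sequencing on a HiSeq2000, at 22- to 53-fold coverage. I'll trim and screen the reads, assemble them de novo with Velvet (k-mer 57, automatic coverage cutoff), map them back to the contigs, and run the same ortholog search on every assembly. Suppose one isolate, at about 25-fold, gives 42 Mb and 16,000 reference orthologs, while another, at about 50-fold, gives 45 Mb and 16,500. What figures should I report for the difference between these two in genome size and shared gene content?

My first thought is that the smaller assembly is also the shallower one, so I'll follow a stretch of DNA through the process. Once extracted from a pure culture, its sequence is fixed, and what matters is whether it gets sampled and retained. Each 100-base read supplies 44 overlapping 57-mers, so 25-fold coverage becomes roughly 11-fold k-mer coverage, against 22-fold for the other isolate, and somewhat less after trimming.

Could that lose 3 Mb, or about 7% of the genome? Random sampling at that depth leaves far less than 1% unseen. Library bias and Velvet's automatic cutoff will remove some thinly covered stretches and break contigs, but a typical single-copy gene should survive. I would expect some missed orthologs, though losing megabases is unlikely. Mapping back helps here, since a loss that large should leave excess unmapped reads. Subsampling the deeper isolate to 25-fold would cheaply measure the effect.

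A repeated sequence fares worse, because its copies collapse at either depth. That makes both sizes likely underestimates, which is tolerable in an approximate table if they are labelled as assembly sizes.

I would report 42 versus 45 Mb, a difference of about 3 Mb, and 16,000 versus 16,500 reference orthologs detected, or about 93% versus 96% of the 17,167. That is a net difference of about 500 genes, or three percentage points. I would list coverage and N50 alongside, and take the number shared between the two isolates from the intersection of their ortholog lists.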